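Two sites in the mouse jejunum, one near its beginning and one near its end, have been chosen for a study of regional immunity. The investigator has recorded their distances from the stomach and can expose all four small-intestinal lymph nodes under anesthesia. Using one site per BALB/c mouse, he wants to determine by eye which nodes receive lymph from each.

A node changes color when tracer reaches it from anywhere the injection has spread. Assigning it to one site therefore requires both confinement and lymphatic entry. Evans and Chicago blue at 2% lack confinement. India ink and graphite stay confined but show no drainage. Chinese calligraphy ink meets both conditions, marking nodes within seconds.

He should therefore inject 10 µl of it subserosally while recording, follow the lymphatic and photograph at one minute. Since support is qualitative and brand-specific (AMI works), he should first verify both properties in the ileum.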